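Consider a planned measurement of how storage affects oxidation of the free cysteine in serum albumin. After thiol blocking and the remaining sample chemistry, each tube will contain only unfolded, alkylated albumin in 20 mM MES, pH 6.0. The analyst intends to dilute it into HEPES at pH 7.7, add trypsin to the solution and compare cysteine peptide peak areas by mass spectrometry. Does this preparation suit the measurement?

A rushed digest left at pH 6.0 could make poor cleavage look like a low abundance of the cysteine peptide. The right preparation follows from how the signal arises:

Peak area ∝ amount of that protein form × fraction retained × fraction cleaved to the measured peptide.

Retention matters when detergent must be removed. In SP3 cleanup, ethanol deposits protein on carboxylate magnetic beads, and retention is already high from pH 6.0 MES containing SDS and Triton X-100. That holds for albumin, and for mouse lysate even with 100 mM N-ethylmaleimide. Raising the pH before such a capture is therefore needless.

These tubes contain only albumin and MES, and the enzyme goes directly into the solution. There is no capture step, so the term that the buffer change governs is cleavage. Trypsin needs mildly alkaline conditions to make that fraction high and consistent between samples.

The ordinary plan is thus the right one. Add enough HEPES to bring the mixture to pH 7.7, then add trypsin and digest.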